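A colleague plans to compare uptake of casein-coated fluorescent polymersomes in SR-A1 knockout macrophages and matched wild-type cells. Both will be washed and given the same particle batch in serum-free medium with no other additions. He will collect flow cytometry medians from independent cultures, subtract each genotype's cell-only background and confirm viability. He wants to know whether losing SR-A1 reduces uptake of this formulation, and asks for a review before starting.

The direct comparison answers his question. A similar-looking experiment needs more care when fucoidan is used to block the receptor. At high doses, fucoidan increases uptake of bare PEGylated polymersomes by RAW 264.7 macrophages in serum-free medium. In that design, bare particles must be tested with and without the same dose, and if their uptake rises, an unchanged coated signal cannot exclude receptor involvement.

Here the cells receive only particles. The receptor is removed genetically, so no fucoidan is present to raise uptake, and there is no competitor effect to control for. Bare particles would help if he wanted to claim that the casein creates the receptor dependence, but he is asking only about the coated formulation.

He should divide corrected knockout fluorescence by corrected wild-type fluorescence and report the ratio with its uncertainty across cultures. A ratio reliably below one shows that loss of SR-A1 reduces uptake. A ratio near one means that no reduction was detected under these conditions. The plan should go ahead as written.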